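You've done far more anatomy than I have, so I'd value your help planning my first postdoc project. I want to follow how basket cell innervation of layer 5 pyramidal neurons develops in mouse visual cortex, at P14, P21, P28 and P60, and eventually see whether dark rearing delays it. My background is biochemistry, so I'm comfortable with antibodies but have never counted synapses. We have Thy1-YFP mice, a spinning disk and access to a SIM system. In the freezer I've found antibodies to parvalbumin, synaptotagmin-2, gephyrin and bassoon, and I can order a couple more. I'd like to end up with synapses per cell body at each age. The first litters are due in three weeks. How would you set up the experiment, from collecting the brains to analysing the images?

I'd count synaptotagmin-2 (Syt2) boutons apposed to GABA-A receptors on whole somata, using the spinning disk, and score gephyrin separately. Somatic synapses, especially small ones, can lack detectable gephyrin, so requiring it could make maturation look like synapse addition. Evidence on how often is mixed, so check with both markers at P14 and P60.

Order an antibody to the gamma2 subunit, since alpha1 rises with age. Syt2 marks PV basket terminals more reliably than parvalbumin, which is still rising at P14. YFP can be sparse that early and labels only a subset of pyramidal cells, so pilot P14 first and order NeuN as a backup outline. Also order isotype-specific secondaries if Syt2 and gephyrin are both mouse monoclonals, commonly IgG2a and IgG1.

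Plan on about six mice per age, of both sexes, spreading at least three litters across ages. Perfuse with 4% PFA and postfix for only one to two hours, because overfixation masks receptors and gephyrin. Cryoprotect in 30% sucrose, cut 50 µm coronal sections through V1, and store them in antifreeze at -20°C. Use the next three weeks to practise on spare adults.

Block in 10% goat serum with 0.3% Triton, then incubate in primaries for 48 hours at 4°C, starting around 1:500. Image YFP in green, gamma2 in red, Syt2 in far-red, and NeuN or DAPI at 405 nm. In a companion series, move Syt2 to 405 nm and put gephyrin in far-red. Include every age in each staining batch, plus controls omitting each primary.

Use a 60x or 100x oil objective, pixels of about 100 nm or less and 0.2 µm steps, checking channel alignment with multicolour beads. Collect 10 to 15 complete somata per mouse across three sections, chosen without viewing the synaptic channels. If staining fades with depth, measure density on the well-stained surface and estimate totals from soma area. Save SIM and bassoon for validating a subset, including contacts without gephyrin.

Working blind, segment somata in Imaris or Fiji and count all touching boutons, then those with gamma2 at the cell surface within about 0.5 µm, fixing that rule after checking against hand counts and shifted-channel controls. Report both counts per soma and per surface area, since cells grow, alongside the gephyrin-positive fraction, and treat the mouse as your replicate.

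For dark rearing, start from birth with concurrent controls, and anaesthetise animals before they meet the light.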